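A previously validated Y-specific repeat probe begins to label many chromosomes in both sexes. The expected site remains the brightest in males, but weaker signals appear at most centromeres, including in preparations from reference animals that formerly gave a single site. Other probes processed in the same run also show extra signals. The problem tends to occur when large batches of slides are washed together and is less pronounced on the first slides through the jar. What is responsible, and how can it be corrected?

The stringent wash is almost certainly running too cool. Each room-temperature slide takes heat from the jar, and a large batch can lower it by several degrees. Probe then stays bound to related centromeric repeats from which it would normally melt off, while the perfectly matched Y site remains brightest. That also explains why other probes are affected and why the first slides look better.

To confirm it, put a calibrated thermometer inside the jar and watch it as you load a full batch of blanks. Then hybridize duplicate male and female reference slides, washing one pair alone in fresh buffer and the other at the end of a batch. The first pair should show a single site in the male and none in the female.

Wash no more than four slides at once, and let the buffer regain its temperature between loads. Use your validated conditions, typically 0.4x SSC with 0.3% NP-40 at 72 °C for two minutes, timed from the last slide going in. Preheat the jars for at least 30 minutes with the bath water up to the buffer level, and go by the reading in the jar. For big runs, rotate between several jars or use a much larger volume.

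If the temperature holds steady, the next suspect is salt carried over from the 2x SSC used to remove coverslips, which also lowers stringency as the run proceeds. Drain each slide and replace the wash between loads. If even a lone slide shows extra signals, remake the buffers and check the formamide concentration and hybridization temperature. Only then raise the wash temperature, in steps of 1 to 2 °C.

You can often rescue the affected slides by soaking off the coverslips, repeating the stringent wash correctly and counterstaining again. Don't score them as they are, and put a female reference slide in the last load of future runs, where it will reveal any recurrence.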